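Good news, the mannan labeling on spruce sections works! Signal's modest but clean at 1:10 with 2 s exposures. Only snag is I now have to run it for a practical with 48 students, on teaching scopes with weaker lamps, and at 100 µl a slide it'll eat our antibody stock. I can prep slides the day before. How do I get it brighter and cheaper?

My best bet is to unmask more mannan, then use small drops of more dilute primary overnight. Spruce mannan is acetylated, which hinders some antibodies, so try 0.1 M sodium carbonate for one to two hours at room temperature, followed by thorough buffer rinses. If that does little, try 0.1 M KOH for 30 to 60 minutes. Use adhesive slides, as alkali can lift sections. Pectate lyase is mainly worth adding if you care about primary walls.

For economy, ring the sections with a hydrophobic pen and use 20 µl in a sealed humid box. Pilot 1:10, 1:25 and 1:50 overnight at 4 °C, with and without alkali, plus a no-primary control. One slide per pair and six spares at 1:25 would take just 24 µl of stock, compared with 480 µl for 48 slides now.

Use a bright, stable secondary matched to the teaching filters, at about 1:200 for one to two hours. Alexa Fluor 555 is a good choice if the filters allow, since lignin autofluorescence is usually lower there than in green. Otherwise use Alexa Fluor 488. If you still need more signal, a biotinylated secondary followed by fluorescent streptavidin amplifies it without costing more primary.

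Judge the pilot on an actual teaching scope, because something that needs a 2 s exposure may be barely visible by eye. Darken the room, remove neutral density filters, send all the light to the eyepieces and use the highest numerical aperture available.

Start the primary the afternoon before and finish on the morning of the class, or give it three to four hours at room temperature and finish the day before. Mount in antifade and store dark at 4 °C. Have students focus in brightfield and close the shutter between looks, and share a few no-primary slides so they can recognize autofluorescence. If it remains too dim, rotate groups through one camera-equipped scope while the others study the anatomy.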